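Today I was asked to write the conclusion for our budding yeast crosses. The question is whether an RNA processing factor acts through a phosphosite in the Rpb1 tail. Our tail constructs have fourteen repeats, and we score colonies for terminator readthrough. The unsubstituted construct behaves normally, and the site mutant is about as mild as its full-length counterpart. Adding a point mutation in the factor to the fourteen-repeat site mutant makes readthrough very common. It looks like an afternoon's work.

A quick verdict of "separate pathways" would credit two mutations with what may take three. Cutting 26 repeats to fourteen is a mutation too, and it could turn epistasis into synergy. Neither of my reassuring controls tests whether length matters when site and factor are both impaired.

I will cross the factor mutation into the full-length site mutant, confirm its repeat count, and score wild type, both singles and the double at each length. If the 26-repeat double is no worse than its stronger single, I will favor a shared pathway. My conclusion waits for that strain.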